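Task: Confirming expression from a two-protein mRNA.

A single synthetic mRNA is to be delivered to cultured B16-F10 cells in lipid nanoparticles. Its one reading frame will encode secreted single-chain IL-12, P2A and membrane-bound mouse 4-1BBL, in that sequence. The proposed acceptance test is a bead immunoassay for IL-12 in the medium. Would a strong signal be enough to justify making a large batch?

Risk: The beads report only the cytokine. When cultured B16-F10 cells express IL-12, T2A and mouse 4-1BBL in that order from a plasmid, they secrete IL-12 well yet show hardly any surface ligand. That result isn't established for mRNA or for P2A, a related peptide that also splits one frame into two proteins. Should it carry over, a half-working product would pass your test.

Check: Deliver the linked mRNA, a mixture of two single-gene mRNAs, and an irrelevant mRNA at equal total RNA. At your usual harvest time, stain unpermeabilized cells for 4-1BBL by flow cytometry and assay the medium for IL-12.

Response: If both signals are weak, examine delivery. If the ligand alone fails, use the mixture or try the order that restores staining from plasmids. Start with anchored 4-1BBL, without a signal peptide or stop codon, and follow with the 2A peptide and IL-12 with its signal peptide and stop. Then repeat the check.

Scale up a linked design once both products are within about twofold of the mixture and it works in an immune-cell co-culture.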